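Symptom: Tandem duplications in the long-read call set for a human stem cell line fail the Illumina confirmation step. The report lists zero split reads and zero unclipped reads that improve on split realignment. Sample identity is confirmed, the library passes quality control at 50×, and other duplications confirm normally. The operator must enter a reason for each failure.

Likely cause: Although repeat identity is the tempting entry, around three in four such junctions are distinguishable, and accurate reads across them are usually scarce.

Action: Assemble and verify each alternative allele from long reads. Determine what share of its read-length, breakpoint-crossing windows align better once the variant is edited into the reference. Also tally Illumina reads matching perfectly across the allele's breakpoint, since total depth includes noisy and misplaced reads.

Record "uninformative junction" for shares below 0.3. Record "suspected poor sequencing" for shares of 0.5 upward with under five perfect reads. Both faults can coexist.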